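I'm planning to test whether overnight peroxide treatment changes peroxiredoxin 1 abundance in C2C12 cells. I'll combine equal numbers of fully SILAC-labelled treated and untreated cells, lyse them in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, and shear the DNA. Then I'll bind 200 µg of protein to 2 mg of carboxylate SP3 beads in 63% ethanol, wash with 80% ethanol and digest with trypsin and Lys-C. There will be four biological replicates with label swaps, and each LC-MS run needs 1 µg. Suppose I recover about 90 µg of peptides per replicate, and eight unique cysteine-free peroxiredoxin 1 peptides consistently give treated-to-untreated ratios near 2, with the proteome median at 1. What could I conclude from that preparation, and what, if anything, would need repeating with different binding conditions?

Because you mix the cells before lysis, heavy and light peroxiredoxin 1 meet the same beads, washes and proteases. Recovering 90 µg from 200 µg means you lost a little over half the material, but that loss only distorts a ratio if it favours protein from one culture. The beads cannot tell the isotopes apart.

They could conceivably distinguish chemical forms, since peroxide can drive peroxiredoxin 1 into disulfide-linked dimers or hyperoxidised assemblies. However, SDS should break up the noncovalent assemblies, and capture in 63% ethanol works largely by aggregating protein onto the beads. I wouldn't expect that to favour one form twofold at pH 6. Oxidation and NEM labelling could certainly shift the cysteine peptides, but your eight contain no cysteine. Side reactions from 100 mM NEM are restrained by the low pH and should affect both channels alike, while a modification at one site would hardly move eight peptides together.

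The other ways of being fooled are covered too. Unique peptides exclude a contribution from peroxiredoxin 2, and the label swaps deal with isotope effects and light contaminants. The proteome median of 1 shows that the change stands apart from any general mixing error.

Would more beads or more ethanol buy you anything? They might raise the yield, but you already have enough for about ninety injections per replicate, and you would still load 1 µg. Extra recovery stopped being useful well below what you have. It might matter if you were chasing a protein that had gone undetected, but yours is well measured.

So I would conclude, with good confidence, that this overnight treatment roughly doubles peroxiredoxin 1 abundance relative to the bulk of the extracted proteome. That applies to the dose and time you tested, and it leaves open whether synthesis rose or degradation slowed. Go ahead with the preparation as planned. Nothing would need repeating with different binding conditions.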